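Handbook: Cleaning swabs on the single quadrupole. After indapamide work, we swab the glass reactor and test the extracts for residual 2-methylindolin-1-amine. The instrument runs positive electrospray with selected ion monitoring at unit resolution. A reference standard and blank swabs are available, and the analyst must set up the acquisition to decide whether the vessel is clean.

Selected ion monitoring records only the masses you enter, and this readily oxidised amine can arrive mostly two hydrogens short.

1. Monitor m/z 147.1, [M+H−2H]⁺, with 149.1 as support, because relying on [M+H]⁺ alone could pass a dirty vessel.
2. Scan a fresh standard and a spiked swab extract, and let the best reproducible signal-to-noise decide the main channel, because the preference is not established across instruments.
3. Match each peak to the standard's retention time, because the degradant 2-methylindol-1-amine gives an ion of identical formula at 147.1.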